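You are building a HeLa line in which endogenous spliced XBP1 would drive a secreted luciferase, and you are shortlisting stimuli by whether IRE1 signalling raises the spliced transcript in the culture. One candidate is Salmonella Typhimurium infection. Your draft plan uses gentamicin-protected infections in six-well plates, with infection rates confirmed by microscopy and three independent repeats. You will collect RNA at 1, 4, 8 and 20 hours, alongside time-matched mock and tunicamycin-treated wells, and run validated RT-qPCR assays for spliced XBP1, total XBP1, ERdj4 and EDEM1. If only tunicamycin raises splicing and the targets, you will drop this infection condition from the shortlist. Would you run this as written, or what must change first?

The bacteria will enter only some of the HeLa cells, and gentamicin will then suppress those left outside. Any splicing in infected cells will be diluted by their uninfected neighbours. That would matter for a claim about individual infected cells, but the secreted reporter will also pool the whole culture, so the average is the relevant quantity. Microscopy will reveal a failed infection, and matched mocks cover the washes and medium changes.

Once IRE1 is active, spliced XBP1 accumulates and later decays, so a pulse could fall between harvests. The four times nevertheless span entry, vacuole maturation and replication, and ERdj4 and EDEM1 provide a delayed trace of productive signalling. A burst that escaped both readouts would make a poor case for shortlisting. Heavily infected cells may detach and be discarded with the medium by 20 hours, but the earlier harvests sample the culture before much of that loss, and dying cells are unlikely to sustain reporter output.

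After lysis, bacterial RNA contributes to the extract, but validated host assays with ordinary host reference normalisation should be unaffected. Total XBP1 separates increased splicing from increased transcription, while tunicamycin shows that the cells can respond and that extraction and amplification can detect it. Infection might alter translation or secretion of the eventual luciferase, or activate IRE1 without appreciable splicing, but neither changes whether it meets your criterion of raising the spliced transcript.

I would run this as written. If infection is confirmed and only tunicamycin raises splicing and the targets across the three repeats, drop this infection condition. I am confident the design supports that shortlisting decision.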